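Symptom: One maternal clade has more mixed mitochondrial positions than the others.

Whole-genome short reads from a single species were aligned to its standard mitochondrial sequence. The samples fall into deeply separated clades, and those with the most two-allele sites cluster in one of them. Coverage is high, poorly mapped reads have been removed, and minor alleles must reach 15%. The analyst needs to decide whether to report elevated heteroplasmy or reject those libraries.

Likely cause: Check whether that clade is the one farther from the reference. Mapping across deep lineages can inflate mixed calls despite all these filters. One untested explanation is that true reads are lost in divergent stretches, giving nuclear copies a larger share.

Fix: Remap each sample to its own lineage before reporting or rejecting anything. Assign lineages from a coding-region tree, keeping all samples, and choose a complete, sound reference near each lineage's root. Run every sample against each reference separately with unchanged settings. Within lineages, compare mixed and missing coding counts between references using a rank test. If each does worse on the other's reference, you have evidence of bias.

Repeat the clade comparison on matched alignments. Then exclude counts above the upper quartile plus 1.5 interquartile ranges, using separate limits if distributions differ, and report results with and without exclusions.

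Limits: A vanished gap suggests an artifact but does not prove equal heteroplasmy. Remaining calls may still reflect contamination or nuclear copies.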